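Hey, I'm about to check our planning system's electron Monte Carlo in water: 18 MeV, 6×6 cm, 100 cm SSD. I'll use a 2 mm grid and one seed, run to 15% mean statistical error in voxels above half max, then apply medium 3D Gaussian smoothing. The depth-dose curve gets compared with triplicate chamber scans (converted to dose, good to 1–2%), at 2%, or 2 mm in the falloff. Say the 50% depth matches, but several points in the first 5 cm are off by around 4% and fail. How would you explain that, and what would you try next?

My first thought is how much noise survives the smoothing. A 15% error per voxel is very large against a 2% tolerance. If the filter effectively averages ten to thirty independent voxels, a rough guess without knowing its kernel, I'm left with about 3–5%. Electrons deposit dose across neighbouring voxels, so the gain may be smaller still. At this precision, the seed really can decide which points pass, and smoothing turns the noise into broad bumps that look physical.

Why would the 50% depth still match? At 18 MeV the falloff is roughly 3% of maximum per millimetre, so a few percent of noise moves it only about a millimetre. The first 5 cm is nearly flat and has no such protection. The match supports the beam energy but says little about the plateau.

I also wonder about a real error in modelled applicator or insert scatter, which could affect shallow dose. That would tend to give a consistent offset or trend, and this run is too noisy to reveal it. The chamber's 1–2% uncertainty is too small to explain 4% alone.

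So I'd attribute the failures to residual Monte Carlo noise and leave the beam model alone for now. I'd rerun at about 1% statistical error, which takes roughly 225 times the histories, with little or no smoothing and a second seed, and avoid normalising to a single noisy maximum. I expect the 4% deviations to largely disappear. Only if they persist at the same depths with the same sign would I investigate the model and the chamber conversion.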